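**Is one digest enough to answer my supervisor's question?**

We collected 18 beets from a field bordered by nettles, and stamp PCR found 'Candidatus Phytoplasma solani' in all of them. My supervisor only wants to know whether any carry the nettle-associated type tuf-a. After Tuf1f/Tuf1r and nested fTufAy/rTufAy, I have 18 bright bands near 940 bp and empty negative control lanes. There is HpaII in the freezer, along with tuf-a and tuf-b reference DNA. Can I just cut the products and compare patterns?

**Best answer**

Yes, go ahead. The usual worry with beet roots is that those primers may leave close to half of the infected samples without a usable band. When that happens, you return to the extracts with the semi-nested system, fusAF1/tufBR1 and then fusAF2/tufBR1. You have 18 good products from 18 plants, so there is no reason to order it for this batch.

Amplify your references with the same primers you used on the beets. Cut the samples and references with HpaII at 37°C, run them side by side on 8% polyacrylamide, and count the lanes that match tuf-a. Sequence anything with an unclear pattern.

Record the results as "tuf-a" or "not tuf-a". HpaII makes that distinction, and it is the one you were asked for. You would need TaiI or sequencing if someone later wanted the remaining samples divided into tuf-b and tuf-d. Keep your conclusion about tuf-a itself, since its absence would not rule out every strain associated with nettle.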